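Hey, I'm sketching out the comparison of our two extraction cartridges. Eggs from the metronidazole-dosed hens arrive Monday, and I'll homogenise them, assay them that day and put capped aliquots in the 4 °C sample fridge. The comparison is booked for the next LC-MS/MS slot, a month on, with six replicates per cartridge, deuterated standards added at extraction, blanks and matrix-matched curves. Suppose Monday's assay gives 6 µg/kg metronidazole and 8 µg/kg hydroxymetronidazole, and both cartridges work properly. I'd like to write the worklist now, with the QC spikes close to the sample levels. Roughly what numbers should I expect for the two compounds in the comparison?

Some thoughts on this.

If both cartridges work, the starting expectation is 6 and 8 µg/kg again. Deuterated standards should correct for extraction losses and ion suppression, while matrix-matched curves and blanks cover calibration bias and contamination. Capping makes evaporation minor, and although nitroimidazoles are light sensitive, a closed fridge is mostly dark.

The material itself will have changed, however. Monday's result describes fresh egg, whereas the comparison will use raw homogenate kept unfrozen for a month. Intact eggs keep well because the shell, membranes and albumen restrain bacteria. Homogenising removes the barriers, mixes iron-rich yolk into the white and can introduce organisms that grow at 4 °C. Liquid raw egg normally keeps for days at that temperature.

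That matters particularly for these analytes. Both carry a nitro group that microbes can reduce, especially as oxygen runs low in a capped tube, and very little activity is needed to consume a few micrograms per kilogram. Their stability in clean solution offers little reassurance. The hydroxy metabolite is made by the hen's liver, so loss of parent should not be expected to replenish it.

Standards added at extraction cannot correct for anything that disappeared beforehand. Freshly spiked QCs could pass perfectly while both cartridges returned low sample values, and uneven spoilage between tubes could inflate the scatter enough to obscure the comparison.

With fridge storage, the expectation is therefore below 6 and 8 µg/kg, possibly far below and near the quantification limit. Appreciable loss seems more likely than not, but its extent cannot be predicted well enough to set spikes, and the two compounds may decline differently. Freeze single-use aliquots on Monday instead, at minus 20 °C or colder, and thaw them just before extraction. The worklist can then reasonably be written for about 6 µg/kg metronidazole and 8 µg/kg hydroxymetronidazole.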